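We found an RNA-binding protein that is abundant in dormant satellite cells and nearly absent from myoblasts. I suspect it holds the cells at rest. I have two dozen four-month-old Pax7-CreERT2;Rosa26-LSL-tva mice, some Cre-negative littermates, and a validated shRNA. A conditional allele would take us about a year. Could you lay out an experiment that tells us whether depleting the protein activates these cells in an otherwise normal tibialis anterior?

Deliver the shRNA by repeated tail-vein injections of concentrated RCAS, and leave the leg alone. Although RCAS favors dividing cells, this can reach enough TVA-expressing satellite cells to score. Injuring the muscle to help infection would activate the cells before your knockdown could act.

1. Start with a pilot, because supporting evidence is limited, other labs report mixed results, and no required titer is established. Follow the schedule below, measure the labeled share of all Pax7+ cells, and use it to set the dose and section count.
2. Obtain concentrated RCASBP(A) with CMV-driven mCherry and U6-driven shRNA, as separate targeting and scrambled stocks.
3. Give tamoxifen. Beginning three days afterward, inject by tail vein daily for three days. Inject Cre-negative littermates too, to measure background without TVA.
4. Supply EdU during dosing to see whether labeling favors dividing cells. Cells that look dormant at harvest may have been cycling when infected.
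5. Examine a few mice at 72 hours. Fibers should lack mCherry, which supports reading later fiber labeling as fusion.
6. Collect the remaining muscles three weeks after the final injection and fix them at once. Image mCherry and laminin with Pax7 or MyoD.
7. For each mouse, calculate the Pax7+ and MyoD+ fractions of mCherry+ single cells. Across whole cross-sections, also calculate the activation index, which is mCherry+ fibers divided by mCherry+ single cells. This captures cells that have already fused and helps offset uneven infection.

Scrambled controls should be over 95% Pax7+ and under 5% MyoD+, with a few labeled fibers. High control MyoD suggests accidental damage or activation. If knockdown raises both MyoD and the index, your protein probably helps maintain quiescence. Total Pax7 counts can miss this change.

Your conclusion will cover only the labeled cells, which may be a subpopulation. Removing the gene throughout the pool still requires the conditional knockout.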